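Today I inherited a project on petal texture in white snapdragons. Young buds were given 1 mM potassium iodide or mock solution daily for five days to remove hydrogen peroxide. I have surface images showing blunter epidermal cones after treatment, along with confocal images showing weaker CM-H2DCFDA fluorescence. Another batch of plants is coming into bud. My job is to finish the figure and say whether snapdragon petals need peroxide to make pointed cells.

These buds spent five days developing with a scavenger, yet only one reactive oxygen species was measured. It is easy to assume superoxide stayed put because it lies upstream of H2O2. In Arabidopsis petals, however, repeated KI raises the superoxide signal, possibly because H2O2 normally restrains its accumulation. Our blunt cones could reflect less peroxide, more superoxide or both.

I cannot assume the direction in snapdragon. Findings vary among labs, and KI can lower superoxide staining in roots that overproduce ROS. I need to check at our dose and schedule.

1. I will treat new buds with mock, KI or 5 mM n-propyl gallate, a superoxide scavenger.
2. I will divide mature sibling petals from each group between two dyes in 50 mM phosphate buffer, pH 7.4.
3. For superoxide, I will use 40 µM dihydroethidium (DHE) for 30 minutes, exciting at 514 nm and collecting 520–600 nm.
4. For peroxide, I will use 10 µM CM-H2DCFDA for 30 minutes, wash three times, excite at 488 nm and collect 500–570 nm.
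5. I will set DHE gain on KI petals, which might saturate at mock settings, and CM-H2DCFDA gain on mock. After checking all groups, I will lock both.
6. I will image matching conical cell regions, subtract background and divide treated intensity by mock for each dye.

Propyl gallate should dim DHE. If KI gives a DHE ratio above one and a CM-H2DCFDA ratio below one, the figure must show both changes. Neither dye is fully specific, and a rise would not prove that superoxide blunts cones.

An untested next step is to titrate propyl gallate into KI until DHE matches mock, then remeasure shape. I must avoid overshooting, since removing superoxide also widens tips in Arabidopsis.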